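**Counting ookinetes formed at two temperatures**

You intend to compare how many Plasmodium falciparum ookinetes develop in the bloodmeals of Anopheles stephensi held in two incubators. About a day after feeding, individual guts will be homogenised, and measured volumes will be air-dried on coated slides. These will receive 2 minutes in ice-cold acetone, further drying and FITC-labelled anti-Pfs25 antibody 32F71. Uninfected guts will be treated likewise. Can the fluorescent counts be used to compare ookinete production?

The slides carry acetone-fixed homogenate, and 32F71 detects bloodmeal parasites in that preparation. Your counts can be used as planned.

The antibody's known failure concerns invading ookinetes in paraformaldehyde-fixed epithelial sheets. There, heavily infected guts look as empty as uninfected ones, and locating the parasites calls for Giemsa-stained serial sections. The reason for that failure is unsettled, but your preparation works whichever explanation is right. You also have no need to preserve position, since you are asking how many ookinetes form.

Homogenise each gut in the same volume, spot equal amounts and complete the drying, fixation and staining as described. Identify ookinetes by their elongated shape as well as their fluorescence, because round forms also carry Pfs25. Use the uninfected slides to judge background. Multiply each count by the total homogenate volume divided by the volume spotted to obtain ookinetes per gut.

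Report the result as ookinete production, since a homogenate cannot show which parasites had entered the epithelium. Go ahead with the usual stain and compare the two temperatures.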